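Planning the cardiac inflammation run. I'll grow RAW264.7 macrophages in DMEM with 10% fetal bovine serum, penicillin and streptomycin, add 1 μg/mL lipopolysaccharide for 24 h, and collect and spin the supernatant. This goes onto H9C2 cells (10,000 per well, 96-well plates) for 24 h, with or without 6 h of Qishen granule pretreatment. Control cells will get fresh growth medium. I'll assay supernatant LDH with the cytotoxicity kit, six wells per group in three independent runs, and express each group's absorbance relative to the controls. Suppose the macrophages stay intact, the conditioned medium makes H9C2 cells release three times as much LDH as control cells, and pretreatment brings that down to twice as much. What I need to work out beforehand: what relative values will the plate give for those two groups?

I'll follow the LDH into the well. Some arrives with the 10% serum, survives conditioning and stays in the supernatant through the spin. Intact macrophages should add little. The H9C2 cells then add their share, which should mostly remain active over 24 hours. The kit counts all of it, and fresh control medium contains serum LDH too.

Dividing by the control does not cancel that background. If control release is 1 and medium plus reagent background is B, the ratios are (3+B)/(1+B) and (2+B)/(1+B). B would need to be below roughly 0.1 to be negligible. Yet 10,000 healthy cells release only a small fraction of their LDH, so serum could easily match or exceed it. My rough estimate is that B lies between 1 and 4, depending on the lot and heat inactivation.

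I therefore expect roughly 1.4 to 2.0 for conditioned medium and 1.2 to 1.5 with pretreatment, instead of 3 and 2. The order survives, but the exact values need a measured blank. I would incubate cell-free wells of fresh and conditioned medium alongside, including Qishen if it remains present, and subtract each matching blank before dividing. That should recover about 3 and 2.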